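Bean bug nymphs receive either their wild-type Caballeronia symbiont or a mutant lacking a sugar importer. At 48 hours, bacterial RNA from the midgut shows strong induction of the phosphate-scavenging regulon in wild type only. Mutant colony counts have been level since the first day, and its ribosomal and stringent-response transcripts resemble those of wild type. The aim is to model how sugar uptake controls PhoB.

The level colony counts stand out, because nothing shows that this mutant is still making anything.

A gene's read share is roughly its transcript count divided by all transcripts. Shrink every count equally and the shares remain unchanged, so normal housekeeping profiles cannot establish activity.

Now write induced output as general synthetic capacity multiplied by promoter activation. Low output could reflect either factor. Separating them requires a promoter whose activation you control.

Therefore, equip both strains with an anhydrotetracycline-inducible fluorescent reporter, validated in culture. Give separate nymphs a short pulse soon after colonization, to establish delivery, or at 48 hours, to measure remaining capacity. Include vehicle groups to set the threshold. For each replicate, compute F = positive bacteria / all independently labeled bacteria, and compare with time-matched wild type, which must respond.

If mutant F starts normal and falls to background while parallel viable counts hold, infer quiescence. If it stays normal, investigate PhoB or the local environment. Experimental support comes only from one species in macrophages, so measure F before adopting either model.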